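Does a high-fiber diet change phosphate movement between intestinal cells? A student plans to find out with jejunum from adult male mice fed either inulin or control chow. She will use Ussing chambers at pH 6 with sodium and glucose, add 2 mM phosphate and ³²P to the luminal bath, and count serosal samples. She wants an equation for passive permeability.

Use 70 mM, or else run the 2 mM gradient both ways at 0 mV. Diffusion alone gives flux per area J = PC in either direction, for permeability P and donor concentration C. At 2 mM, absorption here includes an excess E, so J/C = P + E/C, an overestimate. At 70 mM the directions nearly coincide, and J/C approximates P. If her 2 mM fluxes match, she can use J/C. If absorption is higher, she should retry without sodium, using reverse flux for J if they converge and reporting only total permeability if they do not.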